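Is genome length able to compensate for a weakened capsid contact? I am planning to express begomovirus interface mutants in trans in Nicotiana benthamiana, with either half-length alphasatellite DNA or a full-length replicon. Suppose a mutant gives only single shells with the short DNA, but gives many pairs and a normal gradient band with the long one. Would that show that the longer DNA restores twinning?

That pattern also arises with no rescue at all. The R48A and M59D proteins of Ageratum yellow vein virus make only singles with alphasatellite DNA. With a full-length replicon, they band like wild type and make abundant doubles, two adjacent isometric shells, but no detectable geminates. For other mutants, treat the pairs as either form until you have inspected them. Banding mainly reflects composition, so it cannot settle shape.

Take wild type through the same full-length preparation and dialyse each peak. Load 10 μL onto glow-discharged formvar/carbon grids for 5 minutes, rinse on water three times at 15–20 seconds per rinse, and apply 2% uranyl acetate for 15 seconds. Blot, air dry and collect coded electron micrographs.

Above all, require a straight dividing line across the entire width before counting any pair as geminate. Wild type should show these among many doubles, so troubleshoot if neither sample does. Claim rescue only to the extent that your mutant's frequency of these junctions approaches the control's, and report an unrescued interface defect if wild type alone has them.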